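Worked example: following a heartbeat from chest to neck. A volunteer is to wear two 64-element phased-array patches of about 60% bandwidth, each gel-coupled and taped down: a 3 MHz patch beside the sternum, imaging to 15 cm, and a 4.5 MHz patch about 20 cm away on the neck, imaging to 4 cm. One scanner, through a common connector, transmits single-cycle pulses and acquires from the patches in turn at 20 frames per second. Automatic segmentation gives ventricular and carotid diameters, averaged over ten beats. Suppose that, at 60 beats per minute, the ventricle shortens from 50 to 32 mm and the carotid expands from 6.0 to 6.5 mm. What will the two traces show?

Let's put the timing on the board first. At 1,540 m/s, an echo from 15 cm returns in about 195 µs, and one from 4 cm in 52 µs. Even with 128 lines per image, we need only about 32 ms for both patches, inside our 50 ms frame.

Could one patch hear the other? Their frequency bands overlap, so we cannot rely on filtering. But they fire in turn, and sound crosses the 20 cm in about 130 µs, before the chest acquisition has even finished. At roughly 0.5 dB/cm/MHz, it loses 30 dB on that path, plus much more from pointing elsewhere and meeting lung and bone. Lingering echoes fade within a few hundred microseconds. Leakage through the connector would need to rival bright wall echoes to move a boundary, and the idle patch is not being driven, so that is unlikely too.

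Next we compare motion with resolution. The ventricle's 18 mm change is easy. The carotid's 0.5 mm is closer to our roughly 0.3 mm axial resolution, but we can locate two well-separated walls more finely than that. Twenty samples per beat give about six during ejection, so we will only slightly round the sharpest features.

We should see two clean traces repeating once per second and moving roughly oppositely. The ventricle falls from about 50 to 32 mm, a 36% shortening, while the carotid rises from about 6.0 to 6.5 mm, roughly 8%, beginning within a frame or two of ejection. Both then recover during diastole.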